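## A knockout's expression signature can fade within a week

In pools of dividing Cas9 cells given lentiviral guides, a transcription factor knockout can produce a clear RNA-seq signature on days 3–5 that disappears from day 7. Waiting a week for a more complete knockout can therefore cost you real targets, even for a gene scored as non-essential.

This fading is known for Gata3 in mouse Hoxb8-FL progenitors. How far it extends to other genes, cells, delivery methods or pure clones isn't established. Results differ between labs, so check it in your own system.

Guide-positive pools are mixed, and half or fewer of their alleles may carry frameshifts. Cells that retain function may overtake the knockouts, or the knockouts may persist and compensate. Neither explanation is established, but early harvest helps either way.

## Catch the early response

1. Harvest non-essential knockouts on day 4 after infection. Much earlier harvests risk incomplete protein loss.
2. Harvest essential knockouts before survival drops. Day 2 is workable, though not shown to be better, and at least one, Max, still gives a clear signature on day 4.
3. Sort guide-positive cells and allow for diluted effects. One workable design uses three guides with eight replicates each, and time-matched non-targeting and safe-locus controls. It calls targets at adjusted P below 0.1 and absolute log2 fold change above 0.2.

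## Check for fading in your cells

Sort guide-positive cells from the same cultures on day 4 (day 2 if essential) and your intended later day. Quantify frameshifts by deep sequencing, and compare expression with time-matched safe-locus controls.

- If the response stays as strong, that day suits that gene.
- If it fades as frameshifts decline, suspect overgrowth and harvest early.
- If it fades while frameshifts hold steady, harvest early and confirm protein loss before inferring compensation.
- If neither day shows a response, check protein loss first.

## Choose your harvest day

Waiting is right when you want a verified null clone, that clone's long-term state or a competitive fitness measurement. If a long-lived protein remains abundant in edited cells on day 4, wait until it is depleted and then harvest promptly.

Otherwise, start with day 4, or day 2 for essential genes, and move later only if your check shows that the response lasts. If you already have a late sample with few changes, repeat the experiment with an early harvest before concluding that the factor regulates little.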